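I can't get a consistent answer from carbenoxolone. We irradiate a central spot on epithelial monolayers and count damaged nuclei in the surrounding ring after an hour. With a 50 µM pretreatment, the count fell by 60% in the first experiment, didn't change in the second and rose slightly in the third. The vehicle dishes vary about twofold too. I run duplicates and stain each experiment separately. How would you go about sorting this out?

My best bet is that assay noise is swamping any drug effect. With vehicle dishes varying twofold, duplicates can produce both a 60% drop and no change, so I'd tighten the assay before testing the drug again.

Start with staining and scoring. Rescore your existing images blind, as the percentage of damaged nuclei in a fixed ring measured from the actual field edge, setting thresholds from each run's unirradiated cells. If the vehicle dishes converge, scoring was the trouble. Remaining differences between runs suggest staining, while differences between duplicates suggest the cultures or spot placement.

Next comes variable coupling, which depends on confluence and monolayer age. Seed identically, irradiate two days after confluence and feed at a fixed time beforehand. The block itself may also be incomplete, since carbenoxolone binds albumin and washes out. Make it fresh, keep serum constant, pretreat for 30 to 60 minutes and leave it on until fixation. Scrape loading Lucifer yellow in sister dishes checks both in an afternoon. Poor spread in vehicle means there is little coupling to block, while continued spread with drug means you should try 100 µM or less serum.

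Then run vehicle and drug, each with and without irradiation, using four dishes per group on at least three days. The drug-only group matters because carbenoxolone toxicity could mask protection. Randomise the irradiation order, hold the fixed dishes in PBS at 4 °C, and stain and image everything together. Subtract the matching shams and compare treatments within each day, treating days as your replicates. Carrying dishes after exposure may also lower ring damage by diluting local signals. That is uncertain in epithelia, but if vehicle counts still vary, compare carried dishes with ones kept warm and still until fixation.

If dye transfer is blocked but ring damage persists, gap junctions probably aren't the main route, so check scattered dose with film and try medium transfer. If damage falls consistently, confirm it with connexin knockdown or the inactive analogue glycyrrhizic acid, because carbenoxolone isn't very selective.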